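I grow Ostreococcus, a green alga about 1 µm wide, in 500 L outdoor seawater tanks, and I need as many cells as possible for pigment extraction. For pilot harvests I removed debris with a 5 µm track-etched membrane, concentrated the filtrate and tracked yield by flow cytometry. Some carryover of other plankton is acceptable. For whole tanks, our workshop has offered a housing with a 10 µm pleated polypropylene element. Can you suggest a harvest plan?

Take the housing, but start with a 35 µm pleated polypropylene element. A 10 µm label does not guarantee passage of your algae, which can stick inside the fibrous material. Even 20 µm elements can remove around 40% of cells this small.

First, dilute some culture in seawater medium and split it among replicate runs with the new element and your pilot membrane. Include the concentrator and use the intended harvest flow.

Next, count each feed and concentrate. Multiply each concentration by its volume, then divide the concentrate total by the feed total to obtain recovery.

Then divide the element's recovery by the membrane's, so that concentrator losses drop out. Keep the element if the answer is near one, and try a coarser grade if it falls well short. This check matters because support for 35 µm is slim and comes from cyanobacteria.

Finally, measure recovery on a whole tank before stocking up, as collected debris may change retention. Expect more carryover. If you later need pigments from Ostreococcus alone, add flow sorting.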